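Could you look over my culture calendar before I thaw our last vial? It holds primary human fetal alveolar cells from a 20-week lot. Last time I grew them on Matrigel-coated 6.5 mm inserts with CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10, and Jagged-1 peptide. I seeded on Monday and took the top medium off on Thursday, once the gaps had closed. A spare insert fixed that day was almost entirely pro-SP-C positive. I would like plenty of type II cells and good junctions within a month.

Keep your medium, but leave it in both chambers for two weeks. What you had on Thursday was the initial type I-like sheet. Type II cells build up over that sheet during the following days, and fewer appear if it is already exposed to air. Your stain would not have warned you, since almost all these immature cells make pro-SP-C.

Seed 50,000–60,000 cells/cm² and feed every two to three days. Take off the apical medium on day 14, then harvest between days 21 and 28. This later air exposure maintains the type II population while junctions and surfactant production develop.

The dates come from a single laboratory, so confirm them on your lot. Fix submerged spares on days 3, 7, 14, and 21 and work out 100 × HTII-280+ cells / total nuclei, noting cells per area as well. Expect a plateau of around one cell in ten, and lift when the curve flattens. To see what you gained, harvest a few early-lifted and permanently submerged inserts alongside the main batch.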